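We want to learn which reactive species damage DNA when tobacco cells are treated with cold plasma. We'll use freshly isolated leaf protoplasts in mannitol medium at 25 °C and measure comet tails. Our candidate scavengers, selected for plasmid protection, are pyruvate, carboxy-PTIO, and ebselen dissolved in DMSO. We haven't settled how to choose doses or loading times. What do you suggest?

The usual worry with plant comets is getting nuclei past the cell wall intact, but protoplasts have no wall.

More important is that your candidates earned their places on DNA with no cell around it. In living material a protective agent has an upper limit as well as a lower one, because it or its carrier may start inflicting the lesions being counted. If you just increased doses while waiting for tails to shrink, you could be creating tails, and end by dismissing a species that matters.

In lymphocytes, carboxy-PTIO can cause severe comet damage with no exposure at all, and concentrated DMSO both harms cells and can dissolve agarose. The carboxy-PTIO evidence is inconsistent across laboratories and cell types, so your protoplasts need their own test.

Choose conditions on unexposed protoplasts. Try a dilution series of each scavenger and its solvent at two loading times, at 25 °C and with your intended embedding, including medium and a positive control. Keep only conditions that match medium within replicate variation, then confirm that those concentrations still protect plasmid. Replace any compound that can't meet both requirements. Carry a scavenger-only sample into every plasma run, and interpret a lack of protection only when that sample is clean.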